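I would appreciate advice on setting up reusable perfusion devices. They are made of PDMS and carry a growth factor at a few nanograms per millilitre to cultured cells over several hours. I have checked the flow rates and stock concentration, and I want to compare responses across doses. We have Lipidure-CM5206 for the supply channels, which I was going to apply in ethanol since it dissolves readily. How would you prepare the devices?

I would apply it at 0.5 wt% in a mixture of 10% ethanol and 90% chloroform by volume. With ethanol alone, expect little protection and possibly underdosed cells. The swelling caused by chloroform seems to fasten the polymer into PDMS, and the effect persists through heat sterilisation and ethanol cleaning.

Pass the solution briefly through the bonded supply channels in a fume hood, using glass and PTFE and sparing cell attachment areas. Remove the toxic solvent by venting and vacuum until weight is steady, then sterilise and rinse. Validation is sparse, so compare your factor's inlet and outlet concentrations.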